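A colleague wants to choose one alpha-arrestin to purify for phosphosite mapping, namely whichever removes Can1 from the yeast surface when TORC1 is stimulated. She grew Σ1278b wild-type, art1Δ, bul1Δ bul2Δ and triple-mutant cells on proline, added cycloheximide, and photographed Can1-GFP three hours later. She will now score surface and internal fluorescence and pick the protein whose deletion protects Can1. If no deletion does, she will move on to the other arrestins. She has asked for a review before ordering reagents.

The adaptors needed for cycloheximide-induced Can1 endocytosis depend on the nitrogen source. On ammonium the response requires Bul1/2, whereas on proline it proceeds without Art1, Bul1 or Bul2. Her images could therefore lead her to discard the very proteins she wants. The proline route is unexplained and thinly documented, so her present images are worth keeping for comparison.

Before purifying anything, she should regrow the strains, plus an Rsp5-deficient control, in minimal medium at pH 6.1 with 10 mM ammonium sulfate as the only nitrogen source. Auxotrophies need genetic complementation, because arginine, and possibly lysine or histidine, would bring Art1 into play. Cycloheximide still raises TORC1 activity in this medium.

She should induce Can1-GFP with galactose, add 3% glucose for an hour, then give 50 µg/mL cycloheximide for three hours. A required adaptor is one whose loss prevents the fall in membrane-to-internal mean fluorescence relative to untreated cells. Single BUL deletions can then guide her choice.

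If she keeps proline, she should stimulate with ammonium instead, using ypt6Δ strains to block recycling.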